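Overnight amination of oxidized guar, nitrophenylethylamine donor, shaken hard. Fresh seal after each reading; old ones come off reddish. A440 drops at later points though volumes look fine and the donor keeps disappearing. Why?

You are most likely throwing away your signal with the seals. Nitrophenylethylamine gives a poorly soluble red product, and hard shaking splashes it onto the film, where it sticks. Each seal change then removes pigment but very little liquid, so A440 falls while volumes look normal and the donor continues to be consumed. The fix is to collect it deliberately on one seal, where it forms a transparent layer you can read through.

Two other effects could contribute. Pigment may settle or collect on the walls outside the beam, or it may become trapped in guar gel, since the aldehydes crosslink with hydroxyls and newly formed amines.

To tell these apart, run identical reactions on two plates, one handled as before and the other read through a clear seal that stays on. Similar donor consumption with stronger color on the second plate supports loss to the seals. Red rings, sediment or readings that change after mixing indicate deposition, while red gel lumps implicate the guar.

For the next run, I would make these changes:

- Seal 200 µL reactions tightly with clear adhesive PCR film and shake film side down at 600 rpm. Check for leaks first with a dyed guar solution.
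- Turn the plate upright, read through the film, averaging several positions per well, and invert again. Never replace the seal.
- Calibrate with 0.1 to 1.0 mM pyruvate reacted to completion the same way, and check linearity with your film.
- If gel traps pigment and you oxidize in the same pot, try less oxidase.
- Include no-enzyme and unoxidized guar controls. The donor can form imines with oxidized guar, so its disappearance alone doesn't prove amination.

If readings remain erratic, use separate capped tubes for each time point and try extracting the pigment from whole reactions with DMSO. Test this on spare samples first, because the polymer may precipitate and retain color.

Treat your existing late readings as unreliable, since the pigment lost can't be reconstructed. Your best fallback is the donor measurement you already have, corrected against the controls. For key samples, confirm incorporation by nitrogen analysis of thoroughly washed polymer alongside the no-enzyme control.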